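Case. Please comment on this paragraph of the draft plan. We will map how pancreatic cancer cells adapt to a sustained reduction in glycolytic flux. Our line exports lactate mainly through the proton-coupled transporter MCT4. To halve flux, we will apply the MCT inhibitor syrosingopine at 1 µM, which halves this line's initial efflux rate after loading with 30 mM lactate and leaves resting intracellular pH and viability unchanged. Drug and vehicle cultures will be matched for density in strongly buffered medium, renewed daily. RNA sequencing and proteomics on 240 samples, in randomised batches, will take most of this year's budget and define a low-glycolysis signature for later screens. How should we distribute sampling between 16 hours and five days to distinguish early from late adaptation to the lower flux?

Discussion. Before I distribute time points, I need to believe that these cells will spend those days at half their glycolytic flux. The evidence is a halved initial efflux rate after a 30 mM lactate load. That measures transport at an imposed concentration, whereas in culture the internal concentration is free to change.

What happens when the drug goes in? Production briefly exceeds export, lactate accumulates, and the remaining transport runs faster. I know MCT4 as a relatively low-affinity carrier, so it probably has room to respond. Well below saturation, roughly doubling internal lactate would restore the original export rate. Since a glycolytic cell turns over its lactate pool in minutes, this could be finished long before 16 hours. Reports differ on how fully export recovers, however, and in some cell types it stays reduced.

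Could something force production down anyway? Acidification would inhibit phosphofructokinase, but resting pH is unchanged. Lactate accumulating outside could oppose export, but daily renewal and strong buffering limit that. Higher internal lactate could raise the NADH to NAD ratio and slow glycolysis. That remains possible, especially if transport is already near capacity, but nothing here shows it, let alone a fall of one half. Unchanged viability fits either outcome.

The drug could still yield a convincing signature. Retained lactate affects redox state and signalling, and syrosingopine is a lipophilic reserpine derivative that may have other actions. Density matching and randomised batches would make that signature reproducible without making it a signature of low glycolysis. I think it more likely than not that sustained flux falls much less than intended, and most of the year's budget rests on that risk.

My comment will be to hold off allocating the 240 samples. I would first measure glucose consumption and lactate release per cell over short intervals at about 16 hours, two days and five days, with drug and vehicle in the intended medium. If both stay near half, I would split samples evenly across 16 hours and days one, two, three and five. If they do not, the study needs a different perturbation, such as restricted glucose entry, before any sequencing.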